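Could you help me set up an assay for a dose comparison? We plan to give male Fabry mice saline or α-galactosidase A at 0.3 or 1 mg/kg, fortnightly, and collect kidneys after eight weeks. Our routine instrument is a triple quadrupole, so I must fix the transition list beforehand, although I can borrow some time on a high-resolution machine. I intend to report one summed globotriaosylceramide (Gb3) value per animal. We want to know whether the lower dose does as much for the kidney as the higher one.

Build the list to cover Gb3 with zero, one and two extra hydroxyls. On your regimen, only the non-hydroxylated class falls appreciably. A complete sum will sit near half of control at either dose, which cannot establish that the doses are equivalent. A list omitting the hydroxylated forms would miss the persistent pool altogether.

1. Survey pooled kidney extract on the borrowed machine, using positive-ion scans over m/z 750–1600 and matching protonated ions within 2 ppm. Count ordinary d18:1/16:0 Gb3 as non-hydroxylated, and add 15.9949 Da per extra hydroxyl.
2. Set up transitions for the species found, and check their assignments against that survey.
3. Quantify against an internal standard, normalize to protein, and sum each class per animal.
4. Present the classes and total as percentages of the saline group, with wild-type kidney for reference.

Should much non-hydroxylated Gb3 remain, examine dose and delivery. Splitting the classes is not proven to distinguish treatments better. Still, if the hydroxylated pool is substantial and static, report it separately and try the dose comparison first on the non-hydroxylated sum, with the total alongside.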